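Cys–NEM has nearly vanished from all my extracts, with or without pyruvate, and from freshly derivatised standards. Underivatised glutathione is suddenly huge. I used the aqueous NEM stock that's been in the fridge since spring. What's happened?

Your NEM has almost certainly hydrolysed. Over months in water, even in the fridge, it becomes N-ethylmaleamic acid, which barely reacts with thiols. That explains both the failed standards and the free glutathione.

Make a fresh 100 mM stock from solid in dry acetonitrile, and dilute it just before use, keeping the reaction near pH 7. Test old and new stocks side by side on fresh cysteine, and Cys–NEM should return with the new one. If it doesn't, check the reaction pH, then try a new bottle. Store single-use aliquots dry at −20 °C.

Repeat the affected extractions, because unprotected thiols will have partly oxidised and adding NEM now won't restore the original values. Check earlier runs for rising free glutathione to see when the trouble began.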